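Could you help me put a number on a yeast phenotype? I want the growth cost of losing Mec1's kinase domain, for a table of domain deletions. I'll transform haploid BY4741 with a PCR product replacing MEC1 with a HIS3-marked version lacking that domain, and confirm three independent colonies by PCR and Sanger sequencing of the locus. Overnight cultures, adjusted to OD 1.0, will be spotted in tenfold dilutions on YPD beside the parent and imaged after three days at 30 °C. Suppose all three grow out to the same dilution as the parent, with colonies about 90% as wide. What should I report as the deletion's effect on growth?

The step I'd look at hardest is the transformation plate. It is meant to select for HIS3, but in a haploid it also selects for survival without Mec1 kinase activity. That activity is essential in BY4741 because it drives the Rad53 and Dun1 pathway, which relieves Sml1's inhibition of ribonucleotide reductase and supplies enough dNTPs for replication. An otherwise normal cell receiving your deletion should fail to form a colony. Cells that have lost SML1 function or otherwise raised their dNTP supply can survive, and grow nearly normally on YPD.

Such suppressors are rare, but that offers no protection when the unsuppressed cells die. Three independent colonies can be three independent escapes, and sequencing MEC1 won't reveal changes elsewhere. I'd expect few correct transformants. Overnight growth then favours the fittest survivors, while matching the OD conceals how long they took to grow.

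The same selection could also recover cells that keep an intact MEC1 through a duplication or an extra chromosome. Junction PCR and sequencing could look correct in those, so check with primers inside the deleted domain. Either kind of escape is enough to turn lethality into colonies 90% as wide, whereas the HIS3 marker itself should make little difference on YPD.

I wouldn't report a 10% cost, because those colonies most likely carry a suppressor or retain MEC1. Make the deletion in one copy of a diploid such as BY4743, sporulate it and dissect tetrads. I expect two viable spores per tetrad, both lacking HIS3. If the diploid is also heterozygous for sml1Δ, your deletion should survive only alongside that allele. Once that is confirmed, enter it as "inviable in an SML1 background", and list any growth measurement in sml1Δ separately, against an sml1Δ control.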